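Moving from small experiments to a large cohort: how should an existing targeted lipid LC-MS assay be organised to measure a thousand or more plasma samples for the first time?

Keep the chemistry you already trust, and organise the study as a series of identical, randomised batches tied together by the same QC plasma. I would use 96-well plates with about 72 samples each, leaving room for calibrators, blanks and QCs. That makes fourteen plates per thousand samples.

Before starting, prepare enough pooled plasma in single-use aliquots for the whole study plus 30%. Secure one lot of internal standards and plasticware, and a spare column from the same lot. Balance groups, sex and collection site across plates, keep each person's repeat samples together, and randomise injection order.

Thaw one batch at a time and add internal standards before extraction. If your extraction is awkward in plates, 10 µL of plasma with 100 µL of 1:1 butanol and methanol suits many lipids, but compare it with your current method first. Keep liquid or solid phase extraction for scarce analytes.

Begin each run with a system suitability check, blanks and five to ten conditioning injections. Inject an extracted pooled QC every ten samples, and include an independent plasma, such as NIST SRM 1950, on each plate to test any drift correction. Set acceptance rules beforehand, typically QC CVs below 15 to 20% and spiked QCs within 15% of target.

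Run a full calibration series with every plate, and quantify samples and QCs against the acceptable curve nearest in time on the same instrument. Area ratios can drift over days even with a lipid's own deuterated standard, so pool curves only if slopes and QCs prove stable. Check each class, particularly sphingolipids.

Rehearse with two full plates of spare plasma on different days. This exposes evaporation, carryover, autosampler instability and peaks drifting out of their windows. Then freeze the method, including integration settings.

Review each plate before extracting the next, plotting internal standard areas, calibration slopes and QC results against injection order, and clean the source between batches. Correct residual drift from the pooled QCs, keeping the uncorrected data too. Allow about 15% extra time for repeats, and put a blank in a different well on each plate so that a swapped or rotated plate gives itself away.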